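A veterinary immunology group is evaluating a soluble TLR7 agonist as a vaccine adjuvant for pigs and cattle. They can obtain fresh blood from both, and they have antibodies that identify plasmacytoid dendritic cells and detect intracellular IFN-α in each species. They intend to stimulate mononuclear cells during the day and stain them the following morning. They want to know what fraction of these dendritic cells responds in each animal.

Start with one cell making IFN-α at rate r(t). Until brefeldin A is added at time b, most of that protein leaves the cell. Ignoring degradation, the amount available for staining at harvest time H is approximately

A = ∫ r(t) dt, taken from b to H.

The cell scores positive only when A exceeds the detection threshold. If its burst ends before b, A is near zero however large the burst was. Waiting 8 hours for the response to build thus penalizes whichever species stops first.

It follows that b must fall early enough to catch the briefest response. About 2 hours suits mangabey and macaque cells given inactivated SIV, but livestock cells and this agonist need their own check.

1. Process all blood immediately, since delay may reduce responsiveness.
2. Measure IFN-α mRNA without brefeldin A at 2, 4, 8 and 18 hours. Divide reference-normalized expression in stimulated cells by that in unstimulated cells.
3. Split one draw per animal among blocks at 2, 4 and 8 hours, and stain at 18 hours.
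4. Adopt a time that captures the shorter response, and report size and duration separately, because A depends on both.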